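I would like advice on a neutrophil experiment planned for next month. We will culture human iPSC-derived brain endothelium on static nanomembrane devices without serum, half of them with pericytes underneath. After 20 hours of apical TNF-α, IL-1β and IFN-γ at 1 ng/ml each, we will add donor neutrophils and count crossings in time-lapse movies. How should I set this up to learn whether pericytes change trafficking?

Plan around 10 pg/ml each, a hundredth of your dose. In monocultures, 25 pg/ml disrupts most barriers and 50 to 100 visibly removes cells, so your movies could show neutrophils crossing bare membrane. Pericytes won't buy you room, as cocultures leak about as much.

Those doses are established for just one line, so first try 0, 1, 10, 25, 50, 100 and 1,000 pg/ml each, all apically for 20 hours. Check the live layers for gaps by phase contrast, and report any too damaged to assay.

Next run lucifer yellow for an hour to catch invisible leak. Get endothelial permeability from 1/Pe = 1/Ps − 1/Pm, with Ps for the whole device and Pm for a coated, cell-free one. Pe up to 0.6 × 10⁻³ cm/min is tight if untreated devices meet it. With dual-scale, 3-μm-pore membranes, that blank fails, so compare Ps with controls. Confirm that ICAM-1 rises over same-experiment controls.

At 10 pg/ml, expect about two-thirds fewer crossings with pericytes, which does not signal underdosing. Keep both groups at 10, lowering it if you find cell loss or unwanted leak.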